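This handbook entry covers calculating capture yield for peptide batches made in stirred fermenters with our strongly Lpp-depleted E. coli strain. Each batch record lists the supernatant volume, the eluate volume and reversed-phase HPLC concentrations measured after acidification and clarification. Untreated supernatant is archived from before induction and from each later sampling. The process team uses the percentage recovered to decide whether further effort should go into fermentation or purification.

Establish the starting mass by gel before calculating yield. The recorded HPLC value may omit almost all extracellular product, probably because outer membrane vesicles protect it from acid extraction. That error makes fermentation look poor and capture look efficient, sending effort to the wrong place.

1. Retrieve supernatant cleared only of cells. Filtering, acid precipitation and ultracentrifugation may strip out vesicles along with their contents.
2. Heat portions in SDS sample buffer, because detergent releases material that acid can leave enclosed.
3. Load multiple dilutions on a 10–20% Tricine gel. Include a purified peptide series each time, since staining varies, and a preinduction lane, since host proteins can overlap the product.
4. Quantify the Coomassie-stained intact band within the linear calibration range. Fragments are not product, and saturated bands read low.
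5. Divide band micrograms by microliters of original supernatant loaded to obtain g/L. Multiply by supernatant volume for starting mass. If only broth volume is known, first multiply it by the liquid fraction, because cells occupy space.
6. Measure the eluate on the same gel and calculate yield as 100 × eluate peptide mass ÷ starting mass. Enclosed peptide may escape capture, and it must count as a loss. A large starting mass with low yield directs attention to purification.
7. Permit HPLC for starting mass only after it agrees with the gel, within replicate error, on early, middle and late fermenter samples. Spikes contain only free peptide, and microtiter samples can assay correctly when fermenter samples fail, so neither is a substitute.
8. Revalidate when medium, scale, knockdown strength or extraction changes, since recovery may change too.

Report gel-based yields as estimates, and verify questionable bands by immunoblot or mass spectrometry. The vesicle explanation rests on one peptide in one host and remains an inference, so perform step 7 for each new product.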